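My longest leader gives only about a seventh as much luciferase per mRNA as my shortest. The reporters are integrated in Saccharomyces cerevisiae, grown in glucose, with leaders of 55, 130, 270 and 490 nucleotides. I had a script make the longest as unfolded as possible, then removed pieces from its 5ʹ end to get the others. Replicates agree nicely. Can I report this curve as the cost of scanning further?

**Best answer:** Not yet. Selecting against folding can fill a sequence with C-rich repressive motifs, so your longer leaders may simply carry a larger dose. Each also begins differently, which may affect recruitment. Limited evidence suggests that a clean series loses only about half over your range.

Plot motif counts against length, then rebuild. Give every construct the same first 45 nucleotides and start context, with unpaired inserts between them. Forbid upstream start codons and known repressive motifs throughout. Lacking a list, disallow neighboring cytosines, although that substitute is untested. Remeasure before blaming scanning.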